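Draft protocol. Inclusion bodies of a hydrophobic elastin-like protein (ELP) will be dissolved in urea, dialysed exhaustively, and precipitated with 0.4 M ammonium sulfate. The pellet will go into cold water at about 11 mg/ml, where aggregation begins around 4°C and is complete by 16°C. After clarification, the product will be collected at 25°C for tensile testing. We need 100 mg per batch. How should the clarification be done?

Comments. Carry-over of denaturant is the usual concern, but exhaustive dialysis deals with that.

What matters more is that clarification will happen with the product already entering its aggregation range. Material at that stage is mostly still suspended or dissolved, but centrifuging removes more of it as the minutes pass, probably by sedimenting ever more of the first aggregates.

A long cold spin would therefore discard good ELP with the contaminants and could leave you short of 100 mg. Provisionally allow for 80% recovery after a brief spin and 65% after half an hour, remembering that these estimates reflect only one construct. I would write the step as follows.

1. Spin aliquots at 4°C and 17,000 g for 2, 5, 10 and 30 minutes, and check their temperatures afterward.
2. Measure ELP in each pellet and supernatant by gel densitometry, correcting for dilution and volume.
3. Use the shortest time that removes the contaminants, starting from 2 minutes.
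4. Settle this before putting any urea back, since 4 M can prevent the transition up to at least 50°C.
5. Hold the supernatant at room temperature for 30 minutes, then collect the ELP for 20 minutes at 25°C.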